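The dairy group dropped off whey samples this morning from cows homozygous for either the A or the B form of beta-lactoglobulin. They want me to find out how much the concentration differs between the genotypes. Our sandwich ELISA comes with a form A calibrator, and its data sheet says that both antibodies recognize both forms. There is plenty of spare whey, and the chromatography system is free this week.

The spare whey will be useful, because I need a B calibrator before I compare any cows. Otherwise, a difference in assay response would pass for a genotype effect. Each antibody may bind B perfectly well alone while the pair detects it differently, perhaps because capture disturbs the second binding site. Such errors can be severalfold, though I have no evidence yet that this kit has one.

I will isolate A and B from the appropriate whey by the same procedure and quantify each by A280. Both dilution series go on one plate, in whey depleted of the protein, with four-parameter logistic fits and a parallelism check. Parallel curves alone won't reassure me, since multiplying every concentration by a fixed factor preserves their shape.

Next I will divide B's apparent concentration on the A curve by its known concentration. Only a ratio within our tolerance of one throughout the range would justify using A for everything. Otherwise, each genotype gets its own curve. Before reporting, I will check spike recovery at five levels over several days.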